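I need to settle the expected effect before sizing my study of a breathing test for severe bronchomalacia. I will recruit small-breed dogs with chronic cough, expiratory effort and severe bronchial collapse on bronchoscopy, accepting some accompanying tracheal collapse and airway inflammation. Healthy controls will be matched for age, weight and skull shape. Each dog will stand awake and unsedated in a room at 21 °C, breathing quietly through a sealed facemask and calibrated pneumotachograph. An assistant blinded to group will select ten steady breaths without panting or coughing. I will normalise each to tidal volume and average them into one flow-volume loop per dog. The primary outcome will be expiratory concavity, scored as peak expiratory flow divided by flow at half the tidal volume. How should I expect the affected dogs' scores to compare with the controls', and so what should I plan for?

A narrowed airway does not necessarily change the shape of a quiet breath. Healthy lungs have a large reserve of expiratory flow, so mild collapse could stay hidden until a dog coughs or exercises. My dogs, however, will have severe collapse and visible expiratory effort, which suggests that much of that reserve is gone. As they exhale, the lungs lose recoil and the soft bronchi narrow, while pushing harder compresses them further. My ratio will register that narrowing only if flow has fallen by the time half the volume is out. Nothing in my design establishes this, so I have to rely on what has been measured experimentally in such dogs. When awake, they typically empty most of the breath in a rapid burst and follow it with a long, slow tail. The halfway point lies within the burst, leaving scores near 1.2 in affected and healthy dogs alike. A loop plotted against volume gives the tail almost no room, even though it fills most of the expiratory time.

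I will therefore expect little or no difference in concavity and will not size the study on it. My primary outcome will instead be the share of expiratory time spent below a quarter of peak flow once the peak has passed, measured on each unaveraged flow-time trace. Rough expectations are three quarters in severe disease and under a sixth in health, though these rest on limited evidence and may flatter the test. Plotting flow against time in my first few dogs will show whether the pattern holds, and I will fix recruitment only then, assuming a smaller separation.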